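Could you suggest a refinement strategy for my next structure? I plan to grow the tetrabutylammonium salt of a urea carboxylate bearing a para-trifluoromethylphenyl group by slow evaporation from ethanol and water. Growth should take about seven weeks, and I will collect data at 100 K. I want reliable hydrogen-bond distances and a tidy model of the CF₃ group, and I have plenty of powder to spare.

The usual strategy is to split any awkward CF₃ over two orientations and restrain it, but that assumes the atoms are still fluorine. In one such salt, the aryl CF₃ becomes COOH during weeks of growth from aqueous ethanol. If yours behaves alike, you would fit fluorines onto oxygens and misread the hydrogen bonding.

Save the mother liquor. Run it, a washed crystal and your powder by high-resolution negative electrospray mass spectrometry, and search for a new ion 23.998 Da below the parent. Base the model on the crystal's spectrum, as the liquor need not match it.

If the crystal contains that product, omit the terminal atoms and inspect the difference map. Two peaks about 123° apart around a planar carbon support a carboxyl model. Try that, then revisit protonation and charge balance. For the parent structure, quicker growth from fresh powder in dry solvent is worth attempting, with a mass check on the new crop.

Use split fluorines only after the crystal's mass confirms CF₃.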